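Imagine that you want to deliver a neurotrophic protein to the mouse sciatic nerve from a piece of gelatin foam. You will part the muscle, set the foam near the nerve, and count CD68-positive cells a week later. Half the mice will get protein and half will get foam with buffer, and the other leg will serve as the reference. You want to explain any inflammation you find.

The customary reading is that anything common to both groups comes from surgery, and it overlooks the foam that both groups also received. The other leg has had neither incision nor foam, so it cannot tell you which mattered.

Why take this seriously? Beside the rat spine, a collagen sponge with buffer brings more macrophages into ganglia and nerves than the operation alone. The cells might be coming to break down collagen, or they might be attracted by the buffer's acidity. Meanwhile ATF-3, our injury marker, climbs about equally on the first day with or without that sponge, so it gives you no warning.

Whether your gelatin does likewise in mice is something you have to measure. Take about five mice with the full exposure and no implant, and five with buffer-soaked foam. On day 7, count CD68-positive cells per area, blind, in evenly spaced sections. A clear excess is the effect of foam plus buffer. Protein against buffer then tells you what the protein adds. So this experiment gets three operated groups.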